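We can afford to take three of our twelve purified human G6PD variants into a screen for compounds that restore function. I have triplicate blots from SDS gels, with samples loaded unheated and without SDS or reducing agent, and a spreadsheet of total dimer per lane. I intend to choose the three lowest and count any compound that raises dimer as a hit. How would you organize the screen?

Your bands arise as folded protein meets SDS during the run, so they show what resists separation. Healthy G6PD ends up around 70% monomer. Variants with defective structural NADP+ binding can persist as a slow dimer that barely works. Your plan could therefore miss the severe variants and reward compounds that trap a bad state.

Rebuild the spreadsheet first. Integrate the monomer and the top, middle and bottom dimer bands separately, correct for background, and divide each by their combined intensity. Test these fractions against wild type with one-way ANOVA and Dunnett's test. Draw your three from variants with surplus top dimer and diminished monomer, treating their order as tentative.

This signature has had mixed results in other hands, so confirm it through activity, size exclusion and loss of the shift on a fully denaturing gel before buying compounds.

Then call hits by recovered activity, using matched buffer and vehicle controls. Keep gels as a follow-up, because ligands shift oligomerization and a compound that stabilizes normal oligomers may help.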